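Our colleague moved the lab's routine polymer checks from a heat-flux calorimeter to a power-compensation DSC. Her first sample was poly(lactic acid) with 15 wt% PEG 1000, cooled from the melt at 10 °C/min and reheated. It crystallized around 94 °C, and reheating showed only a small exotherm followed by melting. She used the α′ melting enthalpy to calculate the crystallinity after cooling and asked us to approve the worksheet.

Assign crystal forms separately to the two scans, whichever instrument records them. PEG lets α grow below 100 °C, and the exotherm can come from a little α′ formed unnoticed during reheating. Choosing α′ for cooling therefore risks a result about 1.3 times too high.

Divide the cumulative cooling enthalpy per gram of PLA by the α value, 45.7 + 0.74T − 0.0011T² J/g (T in °C), and report the maximum. Count only reheating gains as α′. Direct evidence covers few conditions, so check a cooled specimen by X-ray diffraction.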